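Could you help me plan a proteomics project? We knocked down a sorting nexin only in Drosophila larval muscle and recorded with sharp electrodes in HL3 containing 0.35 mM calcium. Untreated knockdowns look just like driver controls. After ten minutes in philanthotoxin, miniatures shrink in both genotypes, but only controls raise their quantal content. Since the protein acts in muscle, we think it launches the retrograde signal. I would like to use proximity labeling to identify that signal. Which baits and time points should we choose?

Before choosing baits, find out whether the signal is actually missing. Your saline is far below the assumed physiological calcium level of 1.5 mM. Homeostatic potentiation can be induced normally yet go completely unexpressed in low calcium, even after a muscle-only knockdown with a normal baseline.

1. Most importantly, repeat the experiment at 1.5 mM calcium, with knockdowns and controls each treated and untreated. Keep magnesium unchanged. Use two-electrode voltage clamp, because large potentials sum nonlinearly and can conceal a deficit.

2. For each muscle, divide mean evoked amplitude by mean miniature amplitude to obtain quantal content. Compare treated with untreated muscles within each genotype and concentration. If miniatures halve, full compensation doubles quantal content. Compare the untreated genotypes too, since a baseline deficit may emerge only in higher calcium.

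3. If the two concentrations disagree, add 0.5, 0.7 and 1.0 mM to locate the transition, which can be abrupt.

4. Incubate with philanthotoxin at 0.3 mM, switch to 1.5 mM and record immediately. Delay could allow fresh induction, which takes only seconds to minutes. Full compensation argues that induction was intact.

5. Cross the knockdown into a GluRIIA mutant, where induction occurs chronically in the living larva. Compensation at high but not low recording calcium again points to expression.

Let the outcome shape the project. If compensation returns and the switch supports intact induction, the knockdown makes expression sensitive to calcium, and a search for a missing induction signal would rest on a false premise. Ask instead which partners help sustain expression in low calcium. If compensation fails throughout while controls succeed, the gene is required across that range and its protein is a reasonable bait, although the failing stage remains unknown.

Evidence for recovery comes from one endosomal pathway, and other mutants fail at both concentrations, so make these recordings before building constructs.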